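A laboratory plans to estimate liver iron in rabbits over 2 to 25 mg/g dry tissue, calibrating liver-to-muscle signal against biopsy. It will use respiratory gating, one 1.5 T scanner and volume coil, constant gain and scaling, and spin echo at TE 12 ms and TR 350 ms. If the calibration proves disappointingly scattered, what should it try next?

Breathing is the usual suspect, but gating already addresses it. Consider instead the divisor, which is assumed to reflect only the instrument. Any standard with variation of its own passes that variation on. In viral entry screens, a supposedly universal control envelope fails in certain cell lines, probably because its own route is blocked, and dividing by it inflates those lines' scores.

Here, an unusually dim muscle reading raises the ratio and understates iron, while a bright one overstates it. A useful liver measurement could thus look poor.

In minipigs at short TR, with stable settings and iron below about 34 mg/g, muscle adds more scatter than it removes. Suspect this in rabbits, and test it on the same images. Take the mean signal, S, from uniform liver, about 10 × 10 mm if vessels allow, and fit ln(biopsy iron) = a + b × S. Monitor drift with a phantom, predict each rabbit from the others, and drop the muscle reference unless it reduces error.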